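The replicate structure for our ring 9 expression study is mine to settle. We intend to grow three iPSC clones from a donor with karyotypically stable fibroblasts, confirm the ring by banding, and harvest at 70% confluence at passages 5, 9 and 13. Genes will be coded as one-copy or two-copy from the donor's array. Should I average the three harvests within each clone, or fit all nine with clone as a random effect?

Either model says that successive samples of a dividing population share one genotype. I doubt I can assume that for a chromosome with no ends. Its replicated copies can become joined or linked, probably through sister chromatid exchange, and daughter cells may receive a shortened ring, an enlarged one or none.

My nine replicates could then represent several different dosages. New deletions would make my codes too high, while duplications, or a second normal 9 replacing the ring, would make them too low. Averaging would hide those differences, and the mixed model would treat them as noise, so I could underestimate the dosage effect either way. This ring may prove durable, but changes can appear by passage 5, and one steady clone won't vouch for the others.

Dosage has to be a measurement made on each clone at each harvest, because the fibroblast array and rings in every spread can't fix its value. I'll move the harvests earlier where possible and order nine SNP copy-number arrays, on DNA from the same pellets as the RNA. After checking noise, compression and heterozygosity, I'll turn each segment's log2 ratio L into C = 2 × 2^L. Then I'll fit all nine with clone as a random effect and measured C as the predictor, marking gains and isodisomy separately.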